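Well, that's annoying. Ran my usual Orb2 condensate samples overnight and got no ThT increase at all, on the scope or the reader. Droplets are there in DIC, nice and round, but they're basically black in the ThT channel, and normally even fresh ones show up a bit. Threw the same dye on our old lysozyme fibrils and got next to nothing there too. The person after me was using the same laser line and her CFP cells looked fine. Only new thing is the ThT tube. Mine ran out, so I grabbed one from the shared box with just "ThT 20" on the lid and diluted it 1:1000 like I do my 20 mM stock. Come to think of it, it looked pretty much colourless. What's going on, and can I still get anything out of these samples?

That tube was almost certainly a 20 µM working solution, leaving you with 20 nM. A 20 mM stock is strongly yellow, and your lysozyme result also points to the dye. To check, read it undiluted at 412 nm: 20 µM gives about 0.7 over 1 cm. Much less suggests it's degraded or weaker still.

Your samples should be fine. Make fresh, filtered stock, add 1 mM ThT at 1:50 for 20 µM, mix gently and wait 15 to 30 minutes. Test it on the lysozyme fibrils first, then image and read your samples alongside fresh droplets.

You've lost the overnight ThT kinetics, so those need a rerun, but you can still get the endpoint and follow further ageing. Note the late addition, since dye may enter aged droplets more slowly.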